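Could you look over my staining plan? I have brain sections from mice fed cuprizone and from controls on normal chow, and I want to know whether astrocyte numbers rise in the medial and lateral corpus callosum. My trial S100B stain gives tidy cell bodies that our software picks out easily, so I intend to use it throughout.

Choose the marker by how many astrocytes it reveals in each location. S100B labels nearly all GFAP-positive cells at the demyelinating midline, but laterally it can miss roughly a third, even in controls. Keep it for the midline, excluding SOX10-positive oligodendroglia, and prefer GFAP for demyelinated lateral fields.

The evidence is limited, so first co-stain spare sections for all three proteins. For each site and diet, divide each marker's count by the number of cells carrying either, using only SOX10-negative cells. Take the marker whose share is high and similar between diets.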